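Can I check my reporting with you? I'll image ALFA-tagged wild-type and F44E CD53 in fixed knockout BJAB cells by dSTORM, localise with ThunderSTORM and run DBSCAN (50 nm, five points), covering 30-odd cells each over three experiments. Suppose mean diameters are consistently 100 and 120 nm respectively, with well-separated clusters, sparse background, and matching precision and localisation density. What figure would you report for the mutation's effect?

The means differ by 20 nm, which is 20% of the wild-type value. What I'd ask first is whether DBSCAN could have produced that gap, since a diameter does depend on the search radius and minimum point count.

With identical settings, it would need something else to differ between the samples. A 50 nm radius could join neighbouring clusters, but yours are well separated. It could pull in stray points at the edges, but the background is sparse. Denser localisations could extend the detected boundary, and poorer precision could blur it outwards, but both are matched. Nor does the radius cap cluster size, because DBSCAN links points in chains and can follow either a 100 or a 120 nm cluster. Different settings might move both absolute values somewhat, but I don't see a way for them to be creating this difference, and it recurs in every experiment.

For the uncertainty, I'd average within each cell and then within each experiment, and calculate the confidence interval from the three paired differences. Thousands of pooled clusters would overstate your replication. The DBSCAN settings and your definition of diameter go in the methods.

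I'd report that F44E increases the mean measured CD53 cluster diameter by about 20 nm, from 100 to 120 nm, which is a 20% increase.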